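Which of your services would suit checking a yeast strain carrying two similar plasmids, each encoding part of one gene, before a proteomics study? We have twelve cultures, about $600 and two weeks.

I'm an AI assistant and don't sell services, but I'd use PCR plus commercial whole-plasmid nanopore sequencing, usually about $15 to $20 per plasmid.

1. In the first few days, PCR all twelve cultures for each construct and for the intact gene, since similar plasmids can recombine. Include wild-type and water controls.
2. Rescue plasmids from your best three or four cultures into E. coli, and identify each type by colony PCR.
3. In week two, sequence each plasmid separately, because shared backbones can confuse mixed assemblies. Eight samples should cost about $120 to $160.
4. If you have antibodies, confirm by Western blot that both fragments are present without full-length protein, and repeat this on the proteomics harvests.

If rescue fails, Sanger sequence PCR products covering each insert. Freeze stocks now, and grow the proteomics cultures from verified ones under double selection at every stage, even if the gene is essential. If the fragments overlap and the strain grows poorly, one night in rich medium may let faster-growing cells with full-length protein spread.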